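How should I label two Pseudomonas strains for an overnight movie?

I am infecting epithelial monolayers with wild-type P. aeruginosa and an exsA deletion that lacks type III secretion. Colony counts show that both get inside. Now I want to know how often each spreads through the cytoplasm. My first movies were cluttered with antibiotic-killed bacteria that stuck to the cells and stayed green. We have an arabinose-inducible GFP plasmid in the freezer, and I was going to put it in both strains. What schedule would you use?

Put that plasmid in the exsA mutant only, and give wild type a GFP reporter driven by a type III secretion system (T3SS) promoter.

In bacteria carrying the inducible plasmid, arabinose can reduce effector secretion, and fewer then spread through the cytoplasm. Your mutant stays in vacuoles regardless, so inducing both tends to make wild type resemble it. Brightness, colony counts and host death can all look normal while this happens. The reporter needs no inducer and consistently marks cytoplasmic bacteria, but it cannot switch on without ExsA, which is why the mutant needs its own label.

Start with a pilot. Image wild type with each label and compare the fraction of invaded cells showing spread. Also grow wild type with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and run precipitated supernatant proteins on a gel, normalized to culture density. Your original plan is reasonable only if both secretion and spread are preserved.

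Then make the movie:

1. Infect at a multiplicity of 10.
2. At 3 hours, change to medium containing 200 µg/mL amikacin and propidium iodide.
3. At 3.5 to 3.75 hours, bring the mutant's wells to 1% L-arabinose by diluting a 10% stock tenfold.
4. Image hourly from 4 to 20 hours.
5. Score location only in invaded cells that exclude propidium iodide. Do not compare brightness between promoters.

The reporter misses bacteria whose T3SS stays off, so it undercounts wild type in vacuoles. Describe your result as applying to T3SS-expressing bacteria, or add inside/outside antibody staining of parallel fixed wells for the whole distribution.

The evidence covers one strain background and one construct, so let your pilot tell you the size of the bias. Its mechanism is unresolved, less arabinose is not an established fix, and heavy GFP expression could affect the mutant too.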